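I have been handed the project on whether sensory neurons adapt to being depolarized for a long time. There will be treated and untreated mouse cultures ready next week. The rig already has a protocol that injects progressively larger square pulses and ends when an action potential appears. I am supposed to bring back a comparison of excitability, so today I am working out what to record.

Above all, I need to add slow ramps for every cell. My instinct is to avoid them because they inactivate sodium channels, but that is probably what makes them informative. A neuron short of sodium current may still manage one spike at a sharp onset, and the saved protocol would call it normal.

I will patch within an hour of washout, hold at −60 mV, and keep each ramp at 1 s, adding 10 pA per sweep until firing is reliable or I hit 1 nA. Then I will find rheobase with 1 s square pulses and count spikes at that current, double, triple and quadruple.

I must resist throwing away cells that ignore the ramp. If they spike to a pulse, they belong in the dataset, censored at my ceiling. My headline measures will be ramp rheobase and the share responding, with Fisher's exact test for the share.

Pulse rheobase might move too, so I will report it. Any claim about gating remains an inference, which I could probe in voltage clamp.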